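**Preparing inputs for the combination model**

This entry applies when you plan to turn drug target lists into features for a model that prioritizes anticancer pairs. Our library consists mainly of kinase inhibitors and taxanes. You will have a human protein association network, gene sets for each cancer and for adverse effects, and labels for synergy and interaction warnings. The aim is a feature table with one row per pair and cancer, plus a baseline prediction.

1. **Use propagation and enrichment for the main features.** On STRING, raw shortest-path separation puts synergistic unflagged pairs of these classes nearer than antagonistic flagged pairs to both disease and toxicity genes in most cancers. A column read as "near toxicity means warning" would point backwards.

2. **Load STRING edges scoring above 400.** This removes the weakest associations.

3. **Walk randomly from the pair's pooled targets, restarting with probability 0.5.** Restarting keeps the signal concentrated around the targets.

4. **Rank non-seed genes and retain those above the elbow.** The elbow is the point farthest from the line between the probability curve's endpoints. Seeds rank highly automatically, and the tail receives little signal.

5. **Compute positive-tailed, preranked enrichment for sets of 5–500 genes.** Give each disease and toxicity set its own column of normalized scores, so opposing signals remain visible.

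6. **Compare groups per cancer, in both directions.** Synergistic unflagged pairs mostly lead on disease sets, and antagonistic flagged pairs on general toxicity and liver injury. Cardiotoxicity and neurotoxicity are higher in the synergistic unflagged group.

7. **For a voting baseline, select sets and cutoffs within training folds.** This prevents leakage. Disease sets contribute +1 at or above the cutoff and −1 below, with signs flipped for toxicity. Average within categories and then across them, and label positive results effective. Audit every cancer, since voting misses roughly half of flagged synergistic pairs and can miss all flagged pairs in one cancer.

8. **Validate before safety use or a change of drugs or network.** The features may encode synergy or class instead of harm. Apply separation and enrichment to held-out flagged and unflagged pairs matched for both. Control with random targets matched for count and degree, unrelated sets, and toxicity sets cleared of disease genes.

9. **Finalize the table.** Check lasting heart or nerve signals against toxicity measurements. Release the enrichment columns by default, and retain separation for warnings if it detects them dependably and enrichment does no better.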